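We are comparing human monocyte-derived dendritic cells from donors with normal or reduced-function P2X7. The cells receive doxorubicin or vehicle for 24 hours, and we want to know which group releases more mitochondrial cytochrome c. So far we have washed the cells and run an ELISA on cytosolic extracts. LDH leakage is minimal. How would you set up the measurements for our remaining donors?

Cytosol alone could rank your donors backwards, because released cytochrome c may leave in microvesicles whose loading depends on P2X7. Measure mitochondrial cytochrome c, normalized to a treatment-stable marker such as VDAC, to get m. Compare the groups using each donor's loss, 100 × (1 − m_treated/m_vehicle).

This export is suggested by limited microglial evidence, so check your own cells despite the low LDH. Recover floating cells at 800 × g, pellet vesicles at 10,000 × g, then lyse and assay them. Unless cytosolic and vesicular gains explain the loss, report it as net depletion.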